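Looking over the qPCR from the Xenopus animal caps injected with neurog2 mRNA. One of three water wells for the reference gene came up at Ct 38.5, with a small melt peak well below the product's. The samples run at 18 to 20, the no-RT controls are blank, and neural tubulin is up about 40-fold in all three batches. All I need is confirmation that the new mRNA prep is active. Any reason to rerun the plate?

No, there's no reason to rerun it. A 40-fold rise in neural tubulin across three batches, with blank no-RT controls, confirms that the new mRNA is active.

The late signal with a low melt peak in one water well is almost certainly primer dimer. Even if it were real template, it is over 18 cycles behind your samples, a difference of several hundred thousandfold, so it cannot affect the result. Note it in your records and go ahead with the prep, keeping it in single-use aliquots at minus 80 °C.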